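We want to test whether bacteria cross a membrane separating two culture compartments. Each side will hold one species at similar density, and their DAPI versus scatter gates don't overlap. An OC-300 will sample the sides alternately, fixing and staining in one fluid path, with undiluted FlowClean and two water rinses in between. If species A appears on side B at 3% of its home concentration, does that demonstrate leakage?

Misclassification would be the usual objection, but your gates are well separated. What catches my eye is that you'll be seeking a small signal directly after a large one in the same tubing. Surfaces hand some of each sample on to its successor, and a harsh wash is no guarantee against that. Its remnants may even damage the material you measure next.

Every side B reading follows a dose of species A. Neat FlowClean happens to remove cells little better than water, leaving up to about 8%, so an intact membrane could easily give your 3%. Both neat and 10% cleaner can also distort the fingerprints that your gates rely on, probably because some protease and detergent survive rinsing.

Switch to 1% FlowClean in ultrapure water, through the entire path, and rinse twice. That should preserve the patterns, but expect 1–4% carryover even so, nowhere near 0.1%. Measure it for species A by alternating culture and ultrapure water through the full staining routine about ten times, calculating 100 × blank concentration / preceding sample concentration. If the apparent leak is close to that figure, claim nothing until you've found it in side B samples drawn separately and stained by hand.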